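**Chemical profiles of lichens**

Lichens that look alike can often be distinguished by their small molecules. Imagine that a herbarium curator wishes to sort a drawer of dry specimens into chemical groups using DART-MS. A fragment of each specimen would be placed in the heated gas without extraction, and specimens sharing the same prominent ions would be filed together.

Dry lichen crumbles easily and should be run inside a paper cone. Uncovered dried leaves are known to suffer heat damage and shed into the interface, and similar debris here could make unrelated specimens appear to share compounds. Enclosure keeps leaf visibly undamaged and the instrument visibly clean.

Make two successive half-folds in a 7 cm disc of 80 g/m² filter paper. Drop 10 mg of lichen into the apex, clamp the opening and position the apex on the gas axis. Leaf conditions provide a starting point: 30 s at 350 °C, positive mode, a 50 V grid, helium at 3 L/min and 3 cm between source and inlet. Keep within 400 °C and one minute.

Flank each fragment with empty cones, and examine fragment and interface. Carryover, deposits or browning call for cleaning, after which less material or heat is worth trying first.

Because signal-to-noise may drop by up to about two-thirds, group specimens by the ions clearly present, and use a more sensitive method before separating two on a missing peak.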